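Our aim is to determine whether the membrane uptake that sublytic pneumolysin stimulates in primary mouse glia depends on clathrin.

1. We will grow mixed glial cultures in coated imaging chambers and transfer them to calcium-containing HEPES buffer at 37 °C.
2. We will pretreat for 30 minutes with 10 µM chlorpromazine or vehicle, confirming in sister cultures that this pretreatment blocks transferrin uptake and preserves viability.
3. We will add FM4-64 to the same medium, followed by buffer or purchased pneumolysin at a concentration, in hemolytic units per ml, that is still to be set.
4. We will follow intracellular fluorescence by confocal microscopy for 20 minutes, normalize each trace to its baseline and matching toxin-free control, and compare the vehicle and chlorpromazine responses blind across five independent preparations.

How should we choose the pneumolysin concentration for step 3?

A pneumolysin pore is roughly 25 nm across, while FM4-64 is a molecule of only a nanometre or two. The dye is present when the toxin arrives, so I have to consider entry through pores as well as in vesicles. A cell's internal membranes have tens of times the area of its surface, whereas twenty minutes of endocytosis probably internalizes no more than about one surface equivalent. Even limited leakage could therefore rival the intended signal, in a cell that reseals and survives.

That makes me reluctant to define sublytic by survival or by release of lactate dehydrogenase, a protein over two hundred times the dye's mass. Hemolytic units will not settle it either. They help standardize toxin activity, but red cells differ from glia in accessible cholesterol and capacity for repair.

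I next wonder whether a dose found in untreated glia would hold in both arms. Chlorpromazine accumulates in lipid, and a partition factor of around a thousand would turn 10 µM in the bath into roughly 10 mM in the membrane, or about one molecule per hundred lipids. That could plausibly change pore formation or repair. Extra leakage would mask real inhibition of uptake, while reduced leakage would imitate it.

The existing controls cover the drug alone. Step 2 shows that it works and is tolerated, and the toxin-free traces account for its effect on ordinary staining. Calcium is present, so repair should not fail for lack of it. None of these tests the drug and toxin together.

I would therefore run a twofold dilution series of the actual toxin lot on both vehicle and chlorpromazine cultures, matching the final cell density, volume, buffer and illumination. I would include SYTOX Green, which is similar in size to FM4-64 and spectrally separable, with a lytic dose as its positive control. Then I would choose the lowest concentration that clearly stimulates punctate FM4-64 uptake in vehicle cells while leaving SYTOX entry at toxin-free levels in both arms for the full twenty minutes.

I am confident in that criterion, though unsure how wide the usable range will be. If no concentration meets it, I would not interpret this fluorescence as endocytosis.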